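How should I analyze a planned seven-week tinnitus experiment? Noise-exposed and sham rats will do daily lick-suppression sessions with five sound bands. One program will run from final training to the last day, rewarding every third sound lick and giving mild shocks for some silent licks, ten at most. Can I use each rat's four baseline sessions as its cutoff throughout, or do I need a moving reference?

An early reference for a learned behavior is worth questioning, because learning can come undone. When a penalty is lifted, the suppressed response creeps back. In this task, stopping shock after exposure sends even shams above baseline and makes them look as though they have tinnitus.

That drift requires the penalty to be withdrawn, and your single program never withdraws it. The same capped shock operates in baseline and testing, which keeps controls suppressed while still allowing tinnitus-like licking.

Use the ordinary fixed cutoff. Take the upper limit of four stable baseline sessions, usually about one lick per silent trial, and score each preceding band separately. Call the behavior lasting when at least one band consistently exceeds it through weeks five to seven.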